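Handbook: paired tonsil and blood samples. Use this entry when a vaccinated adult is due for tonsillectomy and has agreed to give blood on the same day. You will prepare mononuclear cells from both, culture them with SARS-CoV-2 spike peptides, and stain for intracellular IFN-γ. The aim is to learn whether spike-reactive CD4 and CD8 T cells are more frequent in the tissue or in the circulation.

1. **Book an eight-hour stimulation for both samples.** In blood cultures, only conventional T cells make IFN-γ at that time, whereas by 24 hours they are outnumbered by bystanders including MAIT, γδ T and NK cells. MAIT cells respond in tonsil cultures too.
2. **Treat the samples alike, so that they can be compared.** Seed 10^6 cells per U-bottom well with S1 and S2 pools, each at 1 μg/ml. Include matched DMSO wells below 1% v/v.
3. **Block secretion for the last four hours.** Brefeldin A at 5 μg/ml and monensin at 2 μM let IFN-γ accumulate.
4. **If surgery times force a 24-hour culture, separate the lineages.** From CD3+ lymphocytes, remove TCRγδ+ cells, then cells that are both Vα7.2+ and CD161-high. This is a usable fallback, although it has not been shown to outperform ordinary gates. Activated MAIT cells are CD69+, and their peptide-dependent signal outlasts DMSO subtraction, so neither measure removes them.
5. **Gate CD4 and CD8 cells, and correct each tissue with its own control.** Backgrounds may differ. Subtract the identically gated DMSO percentage, then compare tonsil with blood within each donor.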